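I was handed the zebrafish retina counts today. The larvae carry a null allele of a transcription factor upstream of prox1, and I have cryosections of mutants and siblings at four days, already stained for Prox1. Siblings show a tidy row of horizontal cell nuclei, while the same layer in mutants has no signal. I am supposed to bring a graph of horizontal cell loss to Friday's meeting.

My count depends on a protein this mutation may turn down, so faint cells and missing cells could look alike. The siblings only tell me that normal levels are visible. I will compare retrieval and permeabilization treatments on adjacent mutant sections, including no-primary controls, then restain both groups with the best. Acetone at −20°C for 10 minutes, with 10 minutes of drying before blocking, can help weak PAX7, but it might harm this epitope. I also need an independent horizontal cell marker and detectable mutant cells at some age. Without those, my graph will say "not detected."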